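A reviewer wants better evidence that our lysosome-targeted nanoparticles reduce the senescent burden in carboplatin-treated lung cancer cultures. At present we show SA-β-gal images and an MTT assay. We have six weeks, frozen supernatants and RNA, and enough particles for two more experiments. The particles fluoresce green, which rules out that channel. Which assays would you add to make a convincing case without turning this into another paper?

I'd add absolute counts of senescent cells using non-lysosomal markers, plus a direct test of selective killing. Your particles could alter SA-β-gal staining or MTT reduction without removing any cells, and that is probably the reviewer's concern.

Use both remaining experiments as repeats of one 96-well design, with proliferating and carboplatin-treated cells each given vehicle, particles at three doses, or untargeted particles if available. Include about 1 µM navitoclax as a comparator. After a 24-hour EdU pulse, stain with far-red EdU, red lamin B1 and DAPI, and report EdU-negative, lamin B1-low cells per well, before and after treatment. In sister wells, measure far-red annexin V at 24 to 48 hours. Check particle-only wells for bleed-through first, and keep a spare plate drug-free for two weeks to see whether survivors regrow.

Meanwhile, run IL-6 and IL-8 ELISAs on the supernatants and qPCR for CDKN1A, LMNB1, IL6 and CXCL8. Normalise secretion to cell number where you have it, and spike particles into a standard to check for interference. Skip p16, which many lung lines have lost.

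Fewer senescent cells, more death and relative sparing of proliferating cultures would make one convincing figure. If cytokines fall but counts hold, describe the effect as suppression of the secretory phenotype.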